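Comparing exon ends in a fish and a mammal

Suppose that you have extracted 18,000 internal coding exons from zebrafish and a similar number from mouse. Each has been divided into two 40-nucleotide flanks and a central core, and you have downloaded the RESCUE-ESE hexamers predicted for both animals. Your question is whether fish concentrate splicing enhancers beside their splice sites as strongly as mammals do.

The usual approach scans each species with its own list, but this can manufacture a difference. Most zebrafish hexamers are C-rich and A-poor, unlike many verified enhancers, and favour amino acids avoided near boundaries, although fish and mammalian boundary trends closely agree. Dividing by core density cannot repair that.

First inspect each list's base composition. Then regress each amino acid's frequency on boundary distance over codons 2 to 34, and rank-correlate the slopes with its codons' overrepresentation in the list. Expect a negative correlation. If a list fails, scan both species with shared or human hexamers that pass this test.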